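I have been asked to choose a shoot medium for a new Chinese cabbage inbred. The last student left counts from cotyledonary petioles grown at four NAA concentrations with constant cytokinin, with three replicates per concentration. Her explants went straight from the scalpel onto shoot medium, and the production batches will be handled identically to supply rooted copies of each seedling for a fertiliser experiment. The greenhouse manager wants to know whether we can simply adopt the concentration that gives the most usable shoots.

I should adopt the best concentration from the existing counts and germinate the seed on our ordinary medium.

I would hesitate if these petioles were headed for Agrobacterium transformation. Infection can remove about half the shoots and raise the amount of NAA the tissue needs, so a medium chosen on uninfected explants can mislead. For that job I would tune NAA on inoculated tissue and give the donor seedlings 50 µM tenoxicam during germination only.

Our explants, however, go directly from cutting to shoot medium, both in her records and in production. They never meet the bacteria, so her counts describe exactly the tissue we will use. There is no loss from infection for tenoxicam to offset, and I have no reason to push NAA above the observed best.

My steps are these.

1. I will divide total shoots by explants plated for each replicate, keeping explants that produced nothing in the denominator.
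2. I will compare the four means alongside their replicate variation and choose the concentration that gives the most healthy shoots. If two are indistinguishable, I will take the one with less unwanted callus.
3. I will germinate sterilised seed as usual and cut the cotyledons with their petioles at the seedling age she used.
4. I will place about ten explants on each plate of the chosen medium, keeping her other ingredients and growth conditions unchanged.
5. I will label each explant by donor seedling, since the greenhouse needs to know which plants are copies of one another.
6. I will count shoots at 25–30 days, then root and harden them.

The first production batch will show whether the yield holds with the current seed lot. I can tell the manager to go ahead.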